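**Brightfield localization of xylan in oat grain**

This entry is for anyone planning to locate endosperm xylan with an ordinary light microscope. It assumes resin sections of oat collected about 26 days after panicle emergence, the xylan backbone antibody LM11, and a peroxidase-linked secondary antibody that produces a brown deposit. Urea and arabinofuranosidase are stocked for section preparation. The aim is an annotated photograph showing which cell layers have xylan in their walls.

1. Cover sections with 2 M urea for 30 minutes, then rinse well in phosphate-buffered saline. This improves LM11 binding but is insufficient alone.
2. Apply 0.05 M NaOH for 90 minutes at room temperature. This step matters most. In these oat sections, arabinofuranosidase leaves three to four layers under the aleurone (the endosperm's surface layer) almost without bound LM11, while NaOH gives strong labeling. Peroxidase can only report antibody that has bound. For other cereals or harvest dates, the benefit remains an open question, so compare NaOH, enzyme and buffer on neighboring sections.
3. Rinse until neutral to protect the proteins applied next.
4. Digest one duplicate with xylanase at 1 mg/mL for an hour. Staining due to xylan should disappear.
5. Block for 30 minutes in 1% bovine serum albumin to limit background. Apply LM11 for at least an hour at room temperature, then overnight at 4 °C.
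6. Wash, add secondary antibody, wash again and develop all slides equally so they are comparable. If the digested duplicate turns brown, resolve specificity. If it stays clear, annotate the undigested NaOH section.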